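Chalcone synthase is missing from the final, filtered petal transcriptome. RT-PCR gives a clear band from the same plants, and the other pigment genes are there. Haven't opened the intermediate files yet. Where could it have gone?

My best bet is that it was assembled and then lost or mislabelled during filtering. Chalcone synthase is usually abundant in pigmented petals, so a lack of reads is unlikely.

Search the final assembly with tblastn, using a related species' CHS protein and an E-value cutoff of 1e-10. If it is absent, search the raw assembly and each intermediate file in order. Where the hit disappears tells you which of these applies.

1. Redundancy removal discarded it. CHS often has several similar copies, and clustering can keep a paralogue or chimera as the representative. Check the cluster membership, then restore it or recluster at 98 to 99% identity.

2. A quality or expression filter removed it. Reads divided among near-identical contigs can make each score poorly, even for an abundant gene. Collapse duplicates and rescore.

3. It assembled in pieces that failed the length or ORF filter. Very deep coverage and allelic variation can both fragment a transcript. If the raw assembly has only partial hits, reassemble with reads normalised to about 50x, or try rnaSPAdes.

4. It is present under another name. A strong hit in the final file may be labelled type III polyketide synthase or stilbene synthase. Confirm it with a quick tree of known family members and correct the annotation.

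5. A contamination screen removed it. Check the rejected contig's best matches and restore it if they are plant sequences.

If even the raw assembly has nothing, search the reads against CHS proteins with DIAMOND blastx and assemble the matching pairs separately. Few matching reads would point to sampling stage, since CHS often peaks in buds and RT-PCR detects very little transcript. Sanger sequencing your band will confirm its identity and give you an exact query.

Once you find the responsible step, compare BUSCO scores before and after it, because other real genes may have gone too.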